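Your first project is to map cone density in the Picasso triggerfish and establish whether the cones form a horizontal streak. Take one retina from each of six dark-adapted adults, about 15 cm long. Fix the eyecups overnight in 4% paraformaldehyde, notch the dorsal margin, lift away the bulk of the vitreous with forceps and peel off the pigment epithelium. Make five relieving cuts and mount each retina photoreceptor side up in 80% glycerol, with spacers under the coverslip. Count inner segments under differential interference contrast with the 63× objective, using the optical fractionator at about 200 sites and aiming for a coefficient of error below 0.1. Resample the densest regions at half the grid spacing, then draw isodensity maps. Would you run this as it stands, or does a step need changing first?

I need the map to reflect where the cones were in the eye, so I am looking for anything that could distort counts by region. Uniform shrinkage would change absolute density without creating a streak, and an aqueous glycerol mount avoids the worst of it. Relieving cuts cause local distortion, but that is unlikely to form the same horizontal band in six fish. The dorsal notch preserves orientation, and the spacers protect the inner segments from crushing.

Leftover vitreous could stop the retina lying flat, but it will be underneath, away from the layer I am counting, and I can focus through modest unevenness. Pigment is a more serious obstacle in a teleost, because epithelial processes surround the photoreceptors. Dark adaptation withdraws the pigment and helps the layers separate, so the protocol already deals with that. I see no reason to add bleaching unless the tissue turns out to be obscured.

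The peel deserves more thought. I am assuming that the cones stay on the retina, and in the dark they extend towards the epithelium. If they tore away preferentially in dorsal and ventral regions, I could get a convincing false streak with an excellent coefficient of error, since that statistic measures only sampling precision. Would I notice? Triggerfish have single and double cones in an orderly mosaic, so lost inner segments should leave vacancies or torn patches at 63×, whereas truly low density gives an intact mosaic with wider spacing. Losing outer segments alone would not affect my count. The damage should therefore be visible in the very fields I am counting, and nothing stated suggests it will be extensive.

Could the grid miss a streak? About 200 sites gives roughly 14 rows across a round retina, enough to detect an ordinary band, and halving the spacing in dense regions will define its width and peak. Six independent animals will show whether it recurs.

I would run it as it stands, and I am fairly confident it will answer the question. While counting the first retina, I would check that the mosaic is intact in the sparse regions before peeling the rest.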